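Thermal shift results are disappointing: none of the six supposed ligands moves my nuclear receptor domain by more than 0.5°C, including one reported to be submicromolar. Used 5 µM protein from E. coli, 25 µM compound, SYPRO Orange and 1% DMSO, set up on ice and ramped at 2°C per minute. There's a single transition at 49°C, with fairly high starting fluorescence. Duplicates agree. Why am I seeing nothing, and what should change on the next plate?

My best bet is that the pocket is already occupied. Nuclear receptor domains often carry lipids through from E. coli, which can mask ligand shifts and raise starting fluorescence. Try cleaning an aliquot with Lipidex or charcoal, and compare it with untreated protein.

The next possibility is partly misfolded or aggregated protein, which also binds dye at the start. Spin it hard and run size exclusion, keeping the monomer. Binding could also be slow on ice, or limited by compound solubility or competition from the dye.

On the next plate, test treated and untreated protein at 2 µM with 10, 30 and 100 µM compound, watching for precipitation. Incubate for 30 to 60 minutes at room temperature, add dye last at 2x to 5x, and ramp at 1°C per minute. Include matched DMSO controls, compound without protein, and a fresh, well-established ligand.

Shifts only after stripping point to lipid, especially if the unliganded melting temperature drops. Shifts in both preparations suggest the original conditions were responsible. For agonists, adding a coactivator peptide can enlarge the shift, but include a peptide-only control.

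If everything stays flat, try ITC or a coactivator recruitment assay before rejecting the compounds, since real binders sometimes barely change the melting temperature.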